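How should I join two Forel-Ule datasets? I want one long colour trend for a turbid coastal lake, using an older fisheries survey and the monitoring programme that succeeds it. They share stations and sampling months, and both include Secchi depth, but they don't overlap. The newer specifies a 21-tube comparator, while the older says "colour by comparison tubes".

Sharing a unit doesn't guarantee sharing a range. If one source couldn't register high values, splicing it to one that could will manufacture a rise, although every entry looks valid.

Your fisheries crews may have had no tubes for brown water. Their scores would then run low, and the lake would seem to brown at the join.

The full scale unites Forel's classes 1-11 with Ule's 12-21, and an old survey may silently have used just Forel's. Test this before merging. In the newer data, find the fraction of turbid samples reaching 12, trying a Secchi cutoff of 2 m first. Multiply it by each older year's number of turbid samples. If high classes appear about as expected throughout, no exclusion is needed. If many are predicted and almost none occur, those years are probably capped. An offset won't rescue them, because an 11 could conceal any browner class. Leave that whole period out, and fit from the point where Ule classes appear regularly.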